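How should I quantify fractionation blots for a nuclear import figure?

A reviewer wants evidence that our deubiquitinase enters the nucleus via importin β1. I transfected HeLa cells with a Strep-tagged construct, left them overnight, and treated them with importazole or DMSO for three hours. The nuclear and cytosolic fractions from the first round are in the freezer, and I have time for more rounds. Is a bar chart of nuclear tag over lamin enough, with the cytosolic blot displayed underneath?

That chart cannot distinguish less import from less protein. Within three hours, importazole can pull down overall levels of transiently expressed proteins while your loading controls look steady. With a real block, the nuclear band might roughly halve and the cytosolic band weaken slightly, so a lack of accumulation does not mean the drug failed.

The essential addition is a second construct encoding a non-nuclear protein with the same Strep tag and promoter. Run it beside your enzyme, each with DMSO and importazole, in at least three independent rounds. Its cytosolic band tells you roughly how much signal disappears regardless of import, and its faint nuclear band shows what background looks like.

At each harvest, keep an unfractionated aliquot. Then blot the fractions, checking for GAPDH in the nuclei and lamin in the cytosol. If they are clean, express nuclear tag relative to lamin (N) and cytosolic tag relative to GAPDH (C). Plot this value for every round:

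R = (N_drug / N_vehicle) / (C_drug / C_vehicle)

As an arithmetic example, keeping 48% of nuclear and 80% of cytosolic signal gives 0.6, whereas keeping 80% of each gives 1 and suggests only lower abundance. You can argue for impaired import when nuclear loss outstrips the general decline, R is consistently under one, and the control's nuclear band shows nothing comparable. The ratio becomes unreliable close to background.

Next, blot those aliquots to compare totals with and without drug for each construct. The evidence for this decline is narrow, and other labs have seen unchanged or higher levels with longer treatments. Your enzyme's stability might also respond differently from the control's. Should the totals plunge, check cell survival and cut the concentration or time.

For independent support, show the reviewer whether importin β1 co-immunoprecipitates with the enzyme, and image mutants that bind it weakly.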